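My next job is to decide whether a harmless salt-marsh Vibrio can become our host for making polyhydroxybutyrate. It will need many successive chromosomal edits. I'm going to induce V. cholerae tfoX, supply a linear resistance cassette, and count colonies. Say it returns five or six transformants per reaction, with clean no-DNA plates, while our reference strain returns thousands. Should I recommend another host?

I shouldn't reject it on tfoX alone. Competence also needs QstR, which can be limiting, and supplying it can lift a weak transformer a hundredfold or more. That gain is untested in this isolate, so I'll compare tfoX with a tfoX-qstR plasmid such as pCS32. I'll induce independent cultures with 100 μM IPTG, include no-DNA and reference controls, and divide resistant colonies by viable cells. Those few colonies matter, since I wouldn't expect to rescue a strain giving none. If the frequency jumps, I'll recommend this host with both genes induced.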